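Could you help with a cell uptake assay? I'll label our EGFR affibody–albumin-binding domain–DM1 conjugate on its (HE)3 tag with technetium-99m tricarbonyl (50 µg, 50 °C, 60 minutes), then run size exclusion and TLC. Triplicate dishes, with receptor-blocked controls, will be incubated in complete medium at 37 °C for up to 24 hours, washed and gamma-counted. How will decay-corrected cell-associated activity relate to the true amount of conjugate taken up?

Let's start with the amounts. At roughly 14 kDa, 50 µg is about 3.5 nmol of conjugate, while a few hundred MBq represents only tens of picomoles of technetium. The tags are in large excess, so we have a true tracer. After 24 hours, four half-lives leave about 6% of the activity, which should still count well.

Could the medium strip the label? It contains roughly 0.1 to 0.3 mM histidine against our nanomolar conjugate, which looks threatening. But technetium(I) tricarbonyl is kinetically inert once properly chelated, so slow exchange matters more than that ratio. These labels generally withstand hours of challenge with excess histidine. We would need to lose tens of percent to change the interpretation, and a few percent to perhaps a tenth is more likely. Released label should enter cells poorly, and our blocked dishes account for that background.

What happens after uptake? Lysosomes degrade the protein over hours, but the charged technetium-bearing fragments cross membranes poorly and mostly stay inside. The counts therefore remember what was delivered, with slow efflux causing a modest late underestimate.

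Could anything run out? A million EGFR-rich cells might carry roughly 3 pmol of receptor, while 1 ml of 2 nM conjugate supplies only 2 pmol. Depletion could flatten the curve, although the counts would still report uptake correctly. Counting the medium shows us whether to use more volume.

So decay-corrected activity, minus the blocked value, should be a good proportional measure of the conjugate bound and taken up through EGFR, perhaps reading slightly low by 24 hours. We convert it to moles with a counted aliquot of the dosing solution. It includes surface-bound material, so we add an acid wash if we want the internalised fraction alone. That fraction approximates cumulative delivery, including conjugate that has since been degraded.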